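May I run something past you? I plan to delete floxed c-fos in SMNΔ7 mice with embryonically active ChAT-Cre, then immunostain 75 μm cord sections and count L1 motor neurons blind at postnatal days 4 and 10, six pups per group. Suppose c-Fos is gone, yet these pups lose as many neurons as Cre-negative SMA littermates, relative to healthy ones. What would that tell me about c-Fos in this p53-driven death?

I first wonder whether the Cre allele does anything besides deleting c-fos. A ChAT knock-in can alter ChAT expression, and if that is my counting marker, faint cells could be missed and conceal a rescue. But staining would have to drop below detection in just enough neurons to cancel the protection. With one copy of the driver, motor neurons normally remain easy to identify, and appreciable killing by Cre is similarly unlikely.

Next I consider fixation and antibody penetration through 75 μm sections. Poor staining in the middle would lower counts, but it should affect the groups similarly, and the deficit relative to healthy pups shows that the method detects loss.

Could deletion come too late? Embryonic ChAT-Cre precedes the postnatal death, c-Fos is short-lived, and its absence is given. Counts at days 4 and 10 should also reveal a substantial delay.

So I would conclude that c-Fos in motor neurons is not required for their p53-driven death at L1 through day 10. Any c-Fos induction could mark the stress response without being an essential step in killing. I couldn't exclude a small contribution, compensation by other Fos family members or a role in non-cholinergic cells, but the negative result stands.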